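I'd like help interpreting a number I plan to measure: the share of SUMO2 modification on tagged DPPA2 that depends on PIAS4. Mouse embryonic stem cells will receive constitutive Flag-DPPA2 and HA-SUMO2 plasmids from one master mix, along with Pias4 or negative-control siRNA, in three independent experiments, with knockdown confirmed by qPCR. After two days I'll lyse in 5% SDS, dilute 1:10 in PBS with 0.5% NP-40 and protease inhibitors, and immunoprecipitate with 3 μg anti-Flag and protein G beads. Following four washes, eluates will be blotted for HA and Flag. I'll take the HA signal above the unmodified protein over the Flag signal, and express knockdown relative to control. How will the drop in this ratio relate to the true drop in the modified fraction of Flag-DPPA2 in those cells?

My first thought is whether knockdown cells could simply make less of either construct. Less Flag-DPPA2, or poorer recovery, lowers both signals and divides out. Less HA-SUMO2 relative to endogenous SUMO would not divide out. To mimic a halving, though, the tagged share of the SUMO pool would have to fall by about half. With constitutive promoters, one master mix and siRNA in both arms, I see little reason to expect that, and an HA blot of the inputs would reveal it.

Next I wonder whether the modification survives handling, since ordinary protease inhibitors don't reliably stop SUMO proteases and no N-ethylmaleimide is listed. But 5% SDS rapidly denatures those enzymes and strips away partners that might bring their own SUMO. After dilution, the remaining 0.5% SDS, partly taken up by NP-40, is unlikely to allow much reactivation. It may reduce antibody capture, but should do so similarly for modified and unmodified protein in both samples.

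Then I consider whether the ratio really measures a fraction. If the denominator is only the unmodified Flag band, I get modified over unmodified. That matters when much of the protein is modified, but SUMO usually occupies a small minority. A true fall from 10% to 5% would read as a 53% drop instead of 50%. HA also counts SUMO molecules, so preferential loss of chains would exaggerate the drop, but a large bias would need a visible shift in the ladder towards its lowest rung.

I therefore expect the drop in your ratio to track the true proportional drop reasonably closely, with both signals in the linear range. A knockdown-to-control ratio of 0.4 would mean that roughly 60% of the modification was lost. Because knockdown leaves some PIAS4, the full PIAS4-dependent share may be larger, but the number should fairly describe what happened in those cells.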